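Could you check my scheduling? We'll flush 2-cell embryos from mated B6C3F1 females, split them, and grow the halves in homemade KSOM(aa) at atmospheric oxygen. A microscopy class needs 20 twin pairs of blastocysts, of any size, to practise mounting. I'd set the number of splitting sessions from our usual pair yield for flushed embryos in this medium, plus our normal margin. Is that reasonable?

Most people would worry that half-embryos make small blastocysts, but your class can use any size.

The more serious question for a borrowed yield is whether it covers all your manipulations together, since treatments tolerated singly can fail jointly. Split mouse parthenotes do this: they can largely fail in KSOM(aa), for unknown reasons, although intact parthenotes and split fertilized embryos develop. They need their own media comparison, starting with a single-step human IVF medium.

That problem involves parthenogenesis as well as splitting, and your embryos come from matings. KSOM(aa) is adequate for getting blastocysts from split fertilized embryos, and your records describe exactly that material. Keep the medium, divide 20 by your usual pair yield, add your normal margin, and book the sessions.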